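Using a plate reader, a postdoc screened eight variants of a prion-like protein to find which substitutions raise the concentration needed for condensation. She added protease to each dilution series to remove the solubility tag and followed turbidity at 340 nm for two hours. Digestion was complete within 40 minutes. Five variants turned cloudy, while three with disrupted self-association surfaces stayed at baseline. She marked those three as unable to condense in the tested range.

Rerun the plate sealed, at constant temperature, for at least 12 hours, and compare all eight variants at one late time. Weakened variants can spend 10–12 hours fully cleaved yet transparent before separating, so a flat two-hour trace cannot place a threshold outside the tested range. Those three remain undetermined. Because the evidence for this timing is narrow, take another reading at 24 hours and extend the run if more dilute wells are still turning cloudy. Inspect cloudy wells under a microscope, since aggregates also scatter light.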